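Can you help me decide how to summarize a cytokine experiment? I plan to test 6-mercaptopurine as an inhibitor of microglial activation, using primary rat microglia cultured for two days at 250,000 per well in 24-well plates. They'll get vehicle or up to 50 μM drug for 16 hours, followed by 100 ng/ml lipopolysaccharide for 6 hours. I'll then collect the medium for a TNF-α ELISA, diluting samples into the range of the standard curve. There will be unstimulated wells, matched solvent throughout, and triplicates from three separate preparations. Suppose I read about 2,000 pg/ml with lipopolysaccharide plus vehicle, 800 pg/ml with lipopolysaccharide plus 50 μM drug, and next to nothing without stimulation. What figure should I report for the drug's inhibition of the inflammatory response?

With the unstimulated background near zero, the calculation is 1 − 800/2,000, or 60%. The solvent is matched and the samples are read within the standard curve, so the main question is whether less TNF-α could simply mean fewer cells.

6-Mercaptopurine interferes with purine synthesis and is incorporated into nucleic acids, so that deserves a thought. To explain the whole drop, though, it would have to leave you with about 60% fewer functioning cells within 22 hours. Its toxicity is largely tied to DNA replication and usually develops over successive divisions, whereas primary microglia without added growth factors divide slowly. The vehicle wells will gain few cells in that time, and extensive killing in the treated wells is unlikely. Even a 10% cell deficit would only shift the inhibition per cell to about 56%. A count or viability stain on the same wells after collecting the medium would document this.

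The other limit is scope. You are measuring one cytokine at one time, and other inflammatory outputs need not fall by the same amount, so name the endpoint in your claim.

Report that 16 hours of pretreatment with 50 μM 6-mercaptopurine reduced lipopolysaccharide-induced TNF-α release at 6 hours by about 60%, from 2,000 to 800 pg/ml. Calculate the percentage against each preparation's own vehicle control, and give the mean and spread across the three preparations, with the lower doses alongside.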